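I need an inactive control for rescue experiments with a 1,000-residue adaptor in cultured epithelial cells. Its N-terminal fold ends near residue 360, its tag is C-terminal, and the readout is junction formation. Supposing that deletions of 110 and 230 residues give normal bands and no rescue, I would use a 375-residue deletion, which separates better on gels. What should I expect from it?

You would be borrowing the inactivity of two constructs for a third that lacks something they both contain. A retained piece can hold back the rest of a molecule, and cutting further releases it. Beta-spectrin offers an example: a fragment that hardly binds its partner binds strongly after losing one more helix, probably because that helix masks the site.

Your shorter deletions both keep residues 231–360, a fragment of a fold that may be what disables them. Your control would shed it. Any rescue it gave could be mistaken for background, shrinking the effect you are measuring.

I can't tell you that it will be active, but a longer truncation can work where shorter, well-expressed ones are dead. Test the 375-residue deletion itself against empty vector and wild type, in independent isolates, with scoring that can detect a small fraction of normal junction formation. Do so even if it is mislocalized. Adopt it as your control only if it matches empty vector.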